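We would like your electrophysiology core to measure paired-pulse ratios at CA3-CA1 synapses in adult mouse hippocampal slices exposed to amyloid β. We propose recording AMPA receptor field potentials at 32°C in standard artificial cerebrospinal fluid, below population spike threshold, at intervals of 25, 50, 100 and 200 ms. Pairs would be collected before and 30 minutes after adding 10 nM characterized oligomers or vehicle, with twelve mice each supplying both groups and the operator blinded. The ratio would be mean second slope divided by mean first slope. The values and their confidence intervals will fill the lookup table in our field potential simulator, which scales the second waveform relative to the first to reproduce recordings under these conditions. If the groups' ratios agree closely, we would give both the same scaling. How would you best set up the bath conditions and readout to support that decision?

A paired-pulse ratio recorded in standard artificial cerebrospinal fluid reflects more than presynaptic facilitation. The first stimulus also recruits inhibition, with GABA-A effects prominent at the shorter intervals and GABA-B effects at the longer ones. Amyloid β could conceivably alter release and inhibition in offsetting directions, so matching ratios would not establish that release probability was unchanged.

The simulator, however, only has to reproduce field potentials under these same conditions. Whatever inhibition contributes to the recordings belongs in its table, and two effects that cancel in the slice still call for the same scaling. Adding GABA antagonists or changing calcium would yield values for a different preparation, and disinhibition could introduce population spikes that spoil the slopes.

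The remaining concerns are about measurement, and the proposal largely answers them. Staying below spike threshold, including on the facilitated response, limits distortion and makes a scaled waveform a reasonable approximation. At 32°C, the first AMPA response has mostly decayed by 25 ms, so its tail should contribute little to the second initial slope. Dividing mean slopes avoids the upward bias that occasional small first responses give to averaged individual ratios. Baseline and vehicle recordings account for drift, while blinding and the use of each mouse in both groups limit operator and animal effects. A general depression by the oligomers would change the first waveform without invalidating the relative scaling of the second.

Could the ratios agree merely because the data are noisy? Twelve paired animals should give useful precision for so stable a measure, and the planned confidence intervals will show whether they did. Agreement is best judged from the interval on the within-mouse difference, against the error the simulator can tolerate.

The core should run the experiment as proposed, in standard solution at 32°C without blockers, using the ratio of mean initial slopes. Whether the groups will agree cannot be predicted with confidence, but there is little doubt that this is the appropriate measurement. If they agree closely at all four intervals, shared scaling is justified.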